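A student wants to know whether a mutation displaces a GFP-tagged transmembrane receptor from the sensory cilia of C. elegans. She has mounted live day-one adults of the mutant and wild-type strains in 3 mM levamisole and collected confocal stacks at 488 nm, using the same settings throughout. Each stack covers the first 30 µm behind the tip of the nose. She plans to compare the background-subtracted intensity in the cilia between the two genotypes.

The student should analyze her live images as planned.

Live imaging becomes troublesome when a reporter lies in or near the intestine, whose granules fluoresce under 488 and 561 nm excitation and can hide or mimic a tag. For a membrane-anchored reporter in that position, a brief fixation in 95°C water nearly eliminates the granule signal and generally preserves the reporter, although the result must be checked against live siblings.

These stacks, however, cover only the tip of the nose. The intestine begins behind the pharynx, well outside the field, so its granules contribute nothing to the measurement. Heating would remove no relevant background and would introduce a risk of altering the structures being measured.

She should outline the cilia by the same rule in both genotypes, confirm that no pixels are saturated, and subtract the mean of a neighboring region from the mean ciliary intensity. She should then compare genotypes with one value per animal. An untagged worm imaged at the same settings provides the routine check on local background.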